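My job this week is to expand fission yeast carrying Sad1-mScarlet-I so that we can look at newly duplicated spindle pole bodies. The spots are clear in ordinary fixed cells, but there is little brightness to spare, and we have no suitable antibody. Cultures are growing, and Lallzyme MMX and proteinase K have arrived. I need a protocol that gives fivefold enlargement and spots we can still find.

The usual way to protect a protein from a crude enzyme is to add PMSF, but here that can leave cells unexpanded or misshapen. Lallzyme's stray protease apparently supplies homogenization that my low proteinase K dose cannot finish alone. I will let it work, and protect the tag through steps 2 and 4.

1. I will fix for 10 minutes in 3.2% paraformaldehyde with 0.1% glutaraldehyde, wash in PBS, and wash twice in citrate/phosphate, pH 5.8, containing 1.2 M sorbitol.
2. About 6 OD units go into 1 ml of that buffer with 100 mg/ml Lallzyme for two hours at 30°C. I must check our lot, since 10 mg/ml is also reported. I will use no inhibitor and no detergent up to this point, because permeabilized cells lose more fluorescence.
3. After two washes in PBS with 1.2 M sorbitol, I will anchor overnight in that solution with 0.1 mg/ml Acryloyl-X, then wash.
4. I will cast the gel with 0.05% fresh glutathione against radicals. Extra would only soften it.
5. I will assay proteinase K on casein, reading released tyrosine with Folin reagent at 660 nm against standards. The nominal dose needed is 3 U/ml divided by the active fraction.
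6. Gels get that dose for 30 minutes at 37°C in 50 mM Tris, pH 7.5, 1 mM EDTA, 0.2% Triton X-100 and 1 M NaCl, then swell in water.

Cells and nuclei should both end up about five times wider, with around half the fluorescence left. Hourglasses would mean leftover wall, while small cells at the gel bottom would suggest too little proteolysis. I want the lowest dose that expands everything evenly, retitrated after any change to wall digestion. The inhibitor warning comes from one laboratory, so I could test it with a spare aliquot.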